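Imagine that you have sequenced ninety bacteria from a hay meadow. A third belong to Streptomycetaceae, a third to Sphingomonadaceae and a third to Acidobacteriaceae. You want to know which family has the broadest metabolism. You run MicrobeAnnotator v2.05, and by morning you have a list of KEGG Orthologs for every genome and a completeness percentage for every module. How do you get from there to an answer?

Begin by asking what a protein had to do to get on that list. For some KOfam profiles, it had to do almost nothing. They have no score threshold, and this program accepts whatever matches them. Average those percentages now, and you will count pathways that may not exist.

So here is the step to remember. Look in your release's metadata, find the KOs without numeric thresholds, and throw out their calls. A hit earns its way back only by scoring as well as the weakest sequence used to build that profile. If you cannot test that, call the affected modules unassessed.

Elsewhere, keep what passes its threshold. Then give unannotated proteins a second chance, using the unfiltered search. Take every hit with at least half the required score and an e-value at or below 1e-5. Do they all name one KO? Only then assign it. Expect roughly a tenth more annotated genes, with larger gains in unfamiliar families.

Now recalculate, using each protein's best accepted hit by e-value. These remain predictions, so check alignments and gene neighborhoods wherever your ranking depends on them.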